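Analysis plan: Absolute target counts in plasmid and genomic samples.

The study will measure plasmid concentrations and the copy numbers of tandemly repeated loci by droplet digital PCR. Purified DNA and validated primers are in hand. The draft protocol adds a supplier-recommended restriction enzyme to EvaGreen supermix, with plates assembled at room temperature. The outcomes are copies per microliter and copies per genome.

Counts will be accepted only after cutting has been demonstrated with the actual enzyme, mix and temperature. A supplier's recommendation is insufficient, because HindIII-HF and BamHI-HF can leave DNA largely intact in QX200 EvaGreen Supermix at room temperature. Linked repeats then count as one molecule, and supercoiled plasmid may amplify poorly. Both effects should lower counts, although their size is uncertain and other mixes may differ.

We will select an enzyme that spares all amplicons and cuts between repeats. Pilot reactions of 22 µL will contain 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. Parallel tubes will spend 15 minutes at room temperature or 37 °C, then be run on agarose with uncut DNA and a digest in the enzyme's own buffer.

A condition passes if it matches that digest, giving linear plasmid and smeared genomic DNA. It will then precede all droplet generation. If neither passes, we will change enzymes or digest separately. Warming must not increase positives in blanks, and copy numbers must agree with a predigested sample.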